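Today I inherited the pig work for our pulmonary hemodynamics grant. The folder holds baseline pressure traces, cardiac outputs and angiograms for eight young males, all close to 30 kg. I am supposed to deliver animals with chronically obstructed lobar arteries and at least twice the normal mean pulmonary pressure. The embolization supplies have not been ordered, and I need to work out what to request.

Such pressures arise when emboli stay central and persist. Clots lyse and beads travel outward, so I need just long silk: size 0, 15 cm, 15–30 strands per session, each flushed separately with saline. I'll go left, right, left, a week apart, keeping the right cranial lobe open. I'll stop once mean pressure passes 40, 45, then 50 mmHg, earlier with systemic hypotension, dropping output or full occlusion. Four weeks later I anticipate around 50. With evidence scant and deaths possible, I'll check early angiograms before continuing.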